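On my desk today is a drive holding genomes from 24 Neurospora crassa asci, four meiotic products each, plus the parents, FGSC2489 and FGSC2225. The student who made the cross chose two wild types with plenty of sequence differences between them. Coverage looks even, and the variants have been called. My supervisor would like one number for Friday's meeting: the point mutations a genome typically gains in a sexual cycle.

Dividing all events by 48 parental genomes is tempting, but FGSC2225 is Mauriceville. It carries a natural rid mutation and performs very little repeat-induced point mutation (RIP). Its partner won't make up for that, so pooling would give me about half the proficient rate.

I need two tallies. After checking both rid alleles, I'll score each 2:2 mutation once per ascus and trace its origin through neighboring polymorphisms. Any 3:1 calls get their own table. I'll split each tally into duplicates (above 65% identity over at least 100 bp), 400 bp flanks and everything else, divide each by its recovery of simulated mutations, then sum and divide by 24.

A competent genome should show something like a hundred or more changes, mainly strand-clustered C-to-T or G-to-A in duplicates. A scattered few would suggest deficiency, though the evidence is too thin to assume Mauriceville has no activity at all.

Friday's number will be FGSC2489's rate, unhalved, with Mauriceville's shown separately. I won't call it typical without several more crosses.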